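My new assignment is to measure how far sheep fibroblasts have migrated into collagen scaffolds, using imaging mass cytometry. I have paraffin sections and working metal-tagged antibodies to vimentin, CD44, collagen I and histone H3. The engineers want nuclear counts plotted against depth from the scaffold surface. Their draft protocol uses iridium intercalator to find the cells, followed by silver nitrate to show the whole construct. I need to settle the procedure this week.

The draft puts silver nitrate onto sections that already carry iridium. That pairing can leave flakes containing both metals with as little as 10 µM silver. In a nearly empty scaffold, a few flakes could look like cells that had migrated deep inside. Hiding the silver channel would leave those false nuclei behind, so I am removing silver from the protocol.

Once the antibodies have incubated, I will wash twice with Tris-buffered saline and give the intercalator ten minutes. One more wash in that buffer, lasting five minutes, comes next. I will then remove salts with a quick dip in doubly distilled water and leave the slides overnight at room temperature to dry.

I still need the construct's edge. Vimentin, CD44 and collagen I should cover cytoplasm, membranes and scaffold between them. For each, I will call the 0.5th percentile low and the 99.5th high, compute (intensity − low)/(high − low), and clip to the range from zero to one. The average of the channels that stain well will go into segmentation with the nuclear image.

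Before counting, I will overlay the channels to look for shared flakes and calculate Pearson correlations between mean intensities per cell. Iridium ought to agree with histone H3. Any surprising relationship needs tracing to the images before I interpret it.

I cannot fall back on hematoxylin and eosin in the scanned area, as I could after X-ray imaging, because the laser ablates it. For a future panel, I could consider a rhodium intercalator as counterstain, with H3 marking nuclei.

If the engineers insist on silver, I will stain spares with iridium only, silver only and both, rinsing with water before silver and starting near 10 µM. Buffer chloride might contribute, but the cause and concentration dependence are unknown, so rinsing may not help. I will agree only if there are no flakes and the nuclear pattern is intact.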